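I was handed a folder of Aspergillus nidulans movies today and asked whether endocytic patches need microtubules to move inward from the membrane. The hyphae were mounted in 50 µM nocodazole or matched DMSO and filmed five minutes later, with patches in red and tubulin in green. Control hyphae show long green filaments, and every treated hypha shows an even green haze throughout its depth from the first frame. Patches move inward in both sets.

Before I trust movement that continues under a drug, I need to know that the tracks were gone. A yeast-sized dose applied briefly to a filamentous fungus can leave bundles behind. Podospora can keep them at 175 µM and needs about 350 µM for immediate loss. Results are mixed across labs, so the thing to check is always the tubulin in one's own cells. If I had seen filaments after treatment, or had no green channel, I would ask for a titration into the hundreds of micromolar from a 33 mM stock.

Here, though, the check is already in the folder. Tubulin is diffuse in the very hyphae I am scoring, at the time I am scoring them, and the controls show that the imaging can resolve filaments. This dose worked, and I have no reason to raise it.

I will track the patches as usual and compare the fraction internalizing and their speeds. If those match the controls, I will report that inward movement does not need microtubules over this period.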